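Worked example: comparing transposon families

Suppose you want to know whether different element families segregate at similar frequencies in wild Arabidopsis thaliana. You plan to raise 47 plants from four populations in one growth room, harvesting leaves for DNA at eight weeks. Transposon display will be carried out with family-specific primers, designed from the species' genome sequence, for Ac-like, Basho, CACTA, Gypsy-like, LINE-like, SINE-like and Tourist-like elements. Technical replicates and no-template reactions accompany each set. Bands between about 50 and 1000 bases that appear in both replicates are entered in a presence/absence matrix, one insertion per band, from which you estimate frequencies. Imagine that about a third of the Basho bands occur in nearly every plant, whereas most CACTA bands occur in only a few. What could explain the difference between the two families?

Transposon display amplifies from an element's end to an adapter ligated at a nearby restriction site, so each insertion gives a band of characteristic length. Could the widespread Basho bands instead be unrelated sequences that every plant carries? Dozens of copies would typically compete as perfectly matched templates, and the primers were designed from this species' own genome. An occasional stray band is possible, but mispriming is very unlikely to supply a third of the reproducible bands.

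The contrast therefore reflects the families' insertion frequencies. Each new insertion begins in one plant and needs many generations to spread. Basho probably includes many old, nearly harmless insertions that have drifted towards fixation. The rare CACTA insertions may be young, because the family has transposed recently, or they may be held down by stronger purifying selection, for instance because they are longer or more disruptive to genes. Excision of CACTA elements could also contribute.

Differences in age, selection or both would explain the pattern, and frequencies alone cannot separate them.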